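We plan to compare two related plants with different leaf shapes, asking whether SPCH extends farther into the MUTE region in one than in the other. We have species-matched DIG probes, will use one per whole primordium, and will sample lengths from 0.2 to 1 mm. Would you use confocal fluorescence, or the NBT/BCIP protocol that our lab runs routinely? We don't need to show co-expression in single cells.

Best answer: You're comparing how far two patterns reach, and they may trail off differently. A method that sees mainly concentrated signal will do well on a compact pattern and cut a diffuse one short. Identical processing therefore doesn't guarantee that the errors cancel.

With SPCH, NBT/BCIP can give a broadly correct picture in one species, yet miss scattered apical cells in a relative, probably because its sensitivity is lower. In the affected plant, SPCH looks restricted to the base and its overlap with MUTE is understated. You could report a species difference that isn't there, or erase one that is. Too little is known to say which of your plants, if either, would be affected.

Use fluorescence with tyramide amplification for both, even without double labelling. Quench endogenous peroxidase, block, and apply mouse anti-DIG followed by peroxidase-conjugated goat anti-mouse. Develop with Alexa Fluor 488 tyramide, checking that sense controls stay blank in each species. Stain and clear for two days with 1% Calcofluor White in ClearSee, then take confocal stacks over the whole primordium.

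Count epidermal cells with clustered granular signal, and divide each one's distance from the base by primordium length. To line up the species, plot those values against primordium length divided by mature leaf length, and compare the overlaps on those plots.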